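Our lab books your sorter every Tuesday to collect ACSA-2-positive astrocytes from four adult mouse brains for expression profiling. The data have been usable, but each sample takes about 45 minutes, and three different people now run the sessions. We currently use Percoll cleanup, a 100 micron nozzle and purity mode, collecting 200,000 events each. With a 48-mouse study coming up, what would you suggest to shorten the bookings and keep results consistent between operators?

I'd start by collecting fewer cells. For low-input RNA-seq, 50,000 astrocytes is usually ample and could bring each sort down to roughly 10 to 15 minutes. Keep the 100 micron nozzle and purity mode.

1. Before the study, collect 50,000 and 200,000 events from the same two or three preps and compare library complexity and markers.
2. Check how much of the event rate is debris. If it dominates, add myelin removal beads after Percoll. ACSA-2 bead enrichment is another option, but adds handling and needs checking for interference with your stain.
3. Adjust the concentration to keep sort efficiency above about 80%, and filter just before loading.
4. Share one template, with gains matched to bead targets and a gate around the ACSA-2-bright population. Exclude the intermediate events, using their different scatter to help place the boundary, even if that costs some time. They can carry neuronal and endothelial RNA, so a shifting gate can look like an expression change. Have all three operators gate the same files once to settle differences.
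5. Reserve one titrated antibody lot, and fix the digestion time, time on ice and collection volume.
6. Balance experimental groups across the twelve sessions and the operators, randomise sort order, and include session in the analysis.

Log viability, bright and intermediate percentages and sort time so that drift shows early. Freeze the lysates and extract them in balanced batches at the end. If your assay really needs 200,000 cells, magnetic separation alone lets you run four brains in parallel, usually at some cost in purity.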